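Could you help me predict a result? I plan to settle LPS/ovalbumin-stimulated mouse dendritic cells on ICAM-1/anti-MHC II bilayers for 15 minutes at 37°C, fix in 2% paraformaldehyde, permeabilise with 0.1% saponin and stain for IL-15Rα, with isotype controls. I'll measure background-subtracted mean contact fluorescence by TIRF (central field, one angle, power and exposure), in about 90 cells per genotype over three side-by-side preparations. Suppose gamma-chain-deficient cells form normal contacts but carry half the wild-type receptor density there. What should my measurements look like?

TIRF excites fluorophores within roughly 100–200 nm of the glass, so it reports mainly on the membrane pressed against your bilayer. With a fixed angle, power and exposure, and an unsaturated detector, background-subtracted mean intensity is approximately proportional to the density of labelled receptor. Because it is a mean, it does not simply increase with contact area.

Saponin does let the antibody reach intracellular IL-15Rα, which could dilute a difference at the membrane. However, most of that pool lies beyond the evanescent field, and only vesicles very near the contact will contribute. They would have to supply a substantial part of the signal to hide a twofold difference, and nothing here suggests that. Both genotypes also form normal contacts, so their membranes should sit at a similar height in the field.

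You should therefore see knockout contacts at about half the wild-type intensity. If you set wild type to 1.0 in each preparation, the knockout should come out near 0.5, with isotype controls well below both. Any nonspecific staining left after subtraction would nudge that ratio upwards, and the isotypes will show you by how much.

Individual cells will vary and the two distributions will probably overlap, but the shift should appear in all three preparations. Plot the cells with the three pairs of preparation means on top, and use those means as your replicates.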